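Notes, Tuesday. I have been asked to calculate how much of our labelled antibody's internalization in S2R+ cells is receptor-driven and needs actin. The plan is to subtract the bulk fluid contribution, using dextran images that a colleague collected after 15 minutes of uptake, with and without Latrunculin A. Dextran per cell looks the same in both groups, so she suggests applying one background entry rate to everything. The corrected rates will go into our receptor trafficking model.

Before subtracting anything, I need real entry rates. These cells can expel over a third of their dextran within five minutes, and latrunculin slows both exit and entry. Equal signals at 15 minutes could conceal halved fluid entry, which I would then wrongly attribute to the receptor. I will repeat the dextran measurement with 1-minute pulses at 1–2 mg/mL, matching total drug exposure. Separately, I will load untreated cells for two hours, wash, and follow the first five minutes of loss in drug or vehicle. Each condition then gets its own background rate.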